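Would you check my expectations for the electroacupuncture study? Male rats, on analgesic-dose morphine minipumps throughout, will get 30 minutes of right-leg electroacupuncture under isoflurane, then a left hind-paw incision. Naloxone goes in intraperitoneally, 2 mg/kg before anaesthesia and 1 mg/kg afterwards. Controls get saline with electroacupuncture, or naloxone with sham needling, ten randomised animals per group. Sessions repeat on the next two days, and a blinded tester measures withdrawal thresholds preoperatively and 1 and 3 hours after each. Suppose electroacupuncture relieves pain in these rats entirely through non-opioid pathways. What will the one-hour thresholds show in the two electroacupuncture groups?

Let's write down what each electroacupuncture group has working for it. The saline rats have morphine plus electroacupuncture. The naloxone rats keep the electroacupuncture effect, which we are assuming is non-opioid, but lose the morphine effect. The pumps are identical, yet their contribution doesn't cancel, because naloxone blocks pumped morphine as readily as endogenous opioids.

Could the block have worn off by testing? Naloxone is short-lived, but 2 mg/kg followed by 1 mg/kg is a large dose, so we should expect substantial antagonism at one hour. Since the morphine dose is analgesic, losing it should lower thresholds appreciably. As dependence develops, we may also precipitate withdrawal hyperalgesia, particularly in later sessions.

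We might also worry about naloxone blocking resting opioid tone. That usually changes thresholds little in otherwise untreated rats and should be minor beside removing morphine. Our naloxone-sham group shares these drug effects, but without a saline-sham group we cannot measure them separately.

So we should expect clearly lower one-hour thresholds with naloxone plus electroacupuncture than with saline plus electroacupuncture. It will look like reversal of electroacupuncture analgesia even though that analgesia is intact, and the gap may narrow by three hours as naloxone clears. The naloxone-electroacupuncture rats should still sit above the naloxone-sham rats, unless both reach the assay's floor, and that comparison reveals the non-opioid effect. To test opioid dependence cleanly, we should omit the morphine, using non-opioid analgesia if required, and add saline with sham needling. We can then compare the electroacupuncture benefit with and without naloxone.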